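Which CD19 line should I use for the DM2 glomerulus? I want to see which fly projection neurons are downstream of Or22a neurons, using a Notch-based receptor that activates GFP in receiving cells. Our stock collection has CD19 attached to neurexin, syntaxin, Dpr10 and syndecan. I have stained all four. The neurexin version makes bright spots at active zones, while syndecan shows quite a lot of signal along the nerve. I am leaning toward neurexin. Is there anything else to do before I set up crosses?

Choose by which cells each line wrongly labels. Your stains cannot tell you that. Neurexin, syntaxin, Dpr10 and DIP-gamma fusions can all look presynaptic and still light up projection neurons belonging to other glomeruli, as untargeted ligand does. The likely reason is that some ligand stays outside synapses and triggers receptors wherever membranes touch. Meanwhile, syndecan can trace selectively despite being visible along axons.

1. Keep syndecan and obtain a neuronal synaptobrevin fusion. Check that the CD19 extracellular domain sits at syndecan's amino terminus, or follows synaptobrevin's transmembrane segment. Use the receptor with neuroligin's intracellular domain for postsynaptic targeting.

2. Drive each ligand in Or22a neurons. Express the receptor in projection neurons covering many glomeruli, leaving out local interneurons, whose arbors would obscure the view. Make sure your GFP is membrane-bound so you can follow dendrites. Raise matching flies without the ligand driver.

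3. Count the green uniglomerular neurons whose dendrites lie outside DM2. **Discard any ligand that gives more of these than the driverless flies do.** This is the step that protects your partner list. Keep multiglomerular neurons in another column, since they may legitimately receive DM2 input.

4. Check that you recover roughly the known number of DM2 projection neurons. If cells are missing, stain for the receptor's tag, because low expression may hide real partners.

5. Test both single and double ligand doses. With synaptobrevin, a second copy can take a partner from undetectable to visible in most lobes. Repeat step 3 whenever you raise the dose.

6. Compare the two ligands, giving the fraction of hemispheres in which each partner appears.

This advice rests on particular overexpressed constructs in a few glomeruli, and not every lab gets the same outcome, so run the controls even on the recommended lines. Confirm unexpected partners by electron microscopy or paired recordings.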